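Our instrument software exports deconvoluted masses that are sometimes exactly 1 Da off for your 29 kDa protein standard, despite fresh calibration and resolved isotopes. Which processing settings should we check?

Check the monoisotopic peak assignment first, particularly the isotope fit threshold and averaging window. At 29 kDa the monoisotopic peak is too weak to see, so the software infers it by fitting a model envelope. Small intensity fluctuations can shift that fit by one isotope, about 1.002 Da, however good the calibration.

I'd work through these in order, though the names vary between packages:

- Average scans across the whole chromatographic peak before deconvolution, or widen the sliding window. Better ion statistics usually help most.
- Raise the minimum fit score gradually, and start with a signal-to-noise threshold of about 3. A much higher cutoff can clip the envelope's edges.
- Require at least three charge states, and restrict the m/z range to clean, strong ones without overlapping adducts.
- Use the algorithm for resolved isotopes with the protein averagine model, or the standard's elemental formula if allowed. Check that any resolution setting matches the acquisition.
- Export neutral monoisotopic mass and compare it with the same theoretical quantity. Exporting MH+ adds 1.007 Da, but would affect every result. The most abundant isotope can also flip between near-equal neighbors.

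The quickest test is to overlay the theoretical isotope pattern on a well-averaged raw spectrum from an affected run. If they match while the exported mass jumps, the processing is responsible and the standard is fine. If the envelope itself is consistently heavier, especially in an older aliquot or a separate LC peak, suspect deamidation, which adds 0.984 Da, and try a fresh vial. Take the expected mass from the supplier's documentation, including any terminal modifications.

If the envelopes are noisy, acquire more microscans, and reduce the ion target if they look distorted at high signal. Occasional misses will persist even with good settings, so let your QC and searches accept an offset of one isotope either way while keeping the remaining error within about 10 ppm.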